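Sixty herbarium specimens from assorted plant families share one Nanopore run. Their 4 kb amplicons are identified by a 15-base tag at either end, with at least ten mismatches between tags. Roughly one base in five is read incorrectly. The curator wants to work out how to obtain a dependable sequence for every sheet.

Tags d edits apart tolerate k errors when 2k + 1 ≤ d, suggesting k = 4. But these tags average 15 × 0.2 = 3 errors, so many exceed four. Indels also shrink separation, and flanking sequence offers false matches. Loose matching therefore mixes specimens, potentially raising consensus error about tenfold.

It follows that depth must come from additional sequencing. Start at k = 2 for both tags, require 30 reads per sheet, and budget for at least 100. These values are provisional, so monitor unused tag combinations and subsample to locate the accuracy plateau.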